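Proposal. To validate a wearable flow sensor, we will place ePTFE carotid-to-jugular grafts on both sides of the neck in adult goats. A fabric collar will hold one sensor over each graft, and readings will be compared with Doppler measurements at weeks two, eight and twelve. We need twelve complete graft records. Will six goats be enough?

Review. The count assumes that using both sides costs nothing, yet those sides are each other's reserve. When two routes serving one organ deteriorate together, the organ itself is endangered. These grafts can narrow both jugulars within about four weeks, causing brain edema. Each goat lost would remove two records, and leave the sensor validated mainly on well-behaved grafts. Experience differs among labs, so the risk needs checking locally.

Please budget for at least twelve goats with one graft each, sparing the other jugular, which should protect drainage. If two grafts are unavoidable, provisionally allow for losing a third: 6/(1 − 1/3) means nine goats. Agree on neurological humane endpoints, follow a small first cohort beyond four weeks, and revise that uncertain fraction. Image both outflow veins weekly, and send any goat with bilateral narrowing for prompt veterinary review, whatever its flow.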